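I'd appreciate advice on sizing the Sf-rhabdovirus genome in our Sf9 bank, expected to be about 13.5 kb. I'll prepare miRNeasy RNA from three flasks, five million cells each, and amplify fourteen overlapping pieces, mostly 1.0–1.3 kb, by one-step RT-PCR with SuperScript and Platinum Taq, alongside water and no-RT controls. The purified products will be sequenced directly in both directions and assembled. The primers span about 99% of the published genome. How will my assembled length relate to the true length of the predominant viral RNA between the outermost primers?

Your assembly will report the majority product of each reaction, so what matters is whether anything could make a product of the wrong length dominate.

One candidate is reverse transcriptase jumping across a folded stretch of RNA, usually between short repeats, which creates an apparent deletion that neither water nor no-RT controls would reveal. This does happen, but it is generally a minority event. To shorten your consensus, the skipped copy would have to outnumber the faithful one at the same position in all three preparations. With amplicons of only 1.0–1.3 kb, an abundant template and SuperScript working at around 50 °C, that is unlikely. Direct sequencing also helps, because a rare skipped product stays in the background, whereas cloning might pick it out. A substantial minority would show as a second band or as traces that become mixed at a particular point.

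The other candidate is the mixture of viral RNAs in a persistently infected culture, including messenger RNAs and possibly defective genomes. Messenger RNAs carry the same sequence as their genes, and products spanning gene junctions will come mainly from genomic or antigenomic RNA, so they should not alter the length. Tiling could miss a defective RNA lacking several primer sites, but nothing you describe suggests that one predominates, and it would be a separate species from the complete genome you are sizing.

I would expect your assembled length to match the true length of the predominant genome between the outermost primers, essentially to the nucleotide if the overlaps and traces are clean. That means roughly 13.4 kb if your virus matches the published one. If a piece comes out cleanly and consistently shorter, the likeliest reading is a real deletion in your bank's virus. Go ahead as planned, and report the unsequenced ends and the primer-derived terminal bases as undetermined.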